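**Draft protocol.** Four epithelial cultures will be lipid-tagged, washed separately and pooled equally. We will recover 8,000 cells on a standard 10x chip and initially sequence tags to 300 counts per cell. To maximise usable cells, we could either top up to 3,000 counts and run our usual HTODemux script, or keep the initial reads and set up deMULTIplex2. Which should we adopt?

**Comments.** Overloading is the usual worry, but 8,000 cells implies an unremarkable 6.4% doublets.

My concern is a decision that any one of several tests can trigger. Each test is occasionally wrong, and their errors pile up in one direction. Wildlife surveyors who accept any call, dropping or food pile as proof of presence end up populating empty plots this way.

HTODemux tests each singlet for three tags it shouldn't carry, and one false sighting makes it a doublet. Both it and GMM-Demux can make more such calls once depth passes an optimum, probably because faint contamination becomes convincing. The evidence is limited, but your top-up could buy you fewer usable cells. I would take the second option.

1. Run deMULTIplex2 or demux_tags on the initial reads, which already exceed the roughly 100 counts most callers need.
2. Compare called doublets with 4.8%, since three-quarters of all doublets will mix samples.
3. Check for a doublet shortfall and excess unassigned cells. If you substitute hashSolo or low-threshold hashedDrops, watch especially for the former, and with default hashedDrops, the latter.
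4. Add reads only if the library proves sparse or noisy, and repeat both checks afterwards.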